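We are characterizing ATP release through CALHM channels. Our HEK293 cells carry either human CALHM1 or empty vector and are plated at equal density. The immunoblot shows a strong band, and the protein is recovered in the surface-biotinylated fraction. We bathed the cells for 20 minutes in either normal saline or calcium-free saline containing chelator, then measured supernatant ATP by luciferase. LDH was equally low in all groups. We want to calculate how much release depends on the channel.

Begin with how ATP reaches the bath. Suppose a well has N surface channels, each open with probability p and releasing ATP at rate q when open. With background release b, volume V and little breakdown, the concentration after time t is

C = (Npq + b)t/V.

Removing calcium can raise p, but that achieves nothing if N is near zero. This is the likely difficulty with CALHM6, which stays mostly inside mammalian cells and calls for hours of collection during macrophage stimulation in normal medium.

Here the channel is CALHM1, which opens when calcium falls, and biotinylation places it at the surface. The usual calcium-removal comparison therefore applies.

Convert luminescence to concentration using standards made in each saline, since chelators can affect luciferase. In CALHM1 cells, the change on removing calcium is (NqΔp + Δb)t/V. In vector cells, it is Δb·t/V. Assuming similar backgrounds, subtraction leaves the channel term:

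CALHM1-dependent release = (calcium-free − normal, CALHM1) − (calcium-free − normal, vector).

Calculate this for each independent transfection, and report the mean and spread.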